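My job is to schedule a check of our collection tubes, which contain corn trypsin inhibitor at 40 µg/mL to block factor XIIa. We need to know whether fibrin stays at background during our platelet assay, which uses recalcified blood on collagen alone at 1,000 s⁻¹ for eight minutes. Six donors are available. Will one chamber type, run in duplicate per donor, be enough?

This resembles judging an inhibitor where its target has little work to do, which tends to make it look weak. Collagen yields little fibrin in eight minutes, and blocking factor XIIa can remove more when immobilised tissue factor is added. Findings vary between labs, so someone measuring efficacy should make collagen with tissue factor a primary surface and verify that contrast.

But that mistake needs a conclusion reaching beyond the surface tested. Mine concerns only leftover fibrin on the very surface that we will use. A larger effect elsewhere could not change whether these channels stay clear.

I will book the six donors for duplicate collagen runs, image every two minutes, and score fibrin above the signal from platelet-bound fibrinogen.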